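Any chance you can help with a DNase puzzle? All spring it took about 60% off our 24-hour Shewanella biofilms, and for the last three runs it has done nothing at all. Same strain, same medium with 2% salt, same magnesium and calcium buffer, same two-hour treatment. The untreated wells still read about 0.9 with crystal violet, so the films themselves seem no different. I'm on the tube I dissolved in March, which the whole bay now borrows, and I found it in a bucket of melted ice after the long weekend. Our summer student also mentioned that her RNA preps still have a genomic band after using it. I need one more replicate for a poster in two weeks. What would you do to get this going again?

Your DNase has almost certainly died, so I'd replace it today. Months in solution, shared handling and a warm weekend could all have done it, and the student's genomic band points the same way.

Dissolve fresh powder at about 5 mg/mL in the supplier's recommended storage buffer, typically containing calcium and 50% glycerol. Mix gently, since DNase I dislikes vortexing, and keep single-use aliquots at minus 20 °C in your own box. The student should redo her digestions with a separate RNase-free grade.

To confirm, incubate about 500 ng of spare DNA with old enzyme, new enzyme or none in your treatment buffer for 30 minutes, then run a gel. If only the new enzyme clears it, you have your answer. If neither does, remake the buffer and check for EDTA or excess salt.

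Start biofilms now so you can run the replicate this week at your spring dose, matching activity units if the lot has changed. That leaves a week spare. If active enzyme still fails on the films, restart from frozen Shewanella stock in fresh medium. Once the old tube is confirmed dead, you can exclude those three runs as a documented reagent failure.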